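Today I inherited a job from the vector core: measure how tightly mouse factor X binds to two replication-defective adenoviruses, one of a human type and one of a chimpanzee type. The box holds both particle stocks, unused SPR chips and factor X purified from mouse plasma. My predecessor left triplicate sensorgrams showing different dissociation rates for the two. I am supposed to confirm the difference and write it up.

These curves arise from everything flowing over the particles, and plasma factor X can bring active factor Xa along. Since Xa interferes with certain adenovirus types only, repeating the old procedure could faithfully reproduce a false difference. I will first inactivate it covalently with 125 µM GGACK, allowing 30 minutes on ice, then dialyze away excess inhibitor and recheck the protein concentration. Both vectors will get this material on fresh chips. The artifact is poorly documented and its direction unknown, so I will give separate surfaces mock-treated protein to see whether it mattered.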